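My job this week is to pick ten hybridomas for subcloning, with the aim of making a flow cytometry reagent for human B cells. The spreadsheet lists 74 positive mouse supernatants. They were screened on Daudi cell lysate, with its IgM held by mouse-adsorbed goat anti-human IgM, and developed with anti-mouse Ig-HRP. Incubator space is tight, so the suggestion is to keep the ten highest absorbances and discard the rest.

Before I discard anything, I need to know what those absorbances rank. Adsorption on mouse Ig, which is mostly IgG, can leave goat antibodies that grab mouse μ chains. My top ten could simply be the best IgM secretors.

I will rerun all 74 with and without lysate, using both the existing conjugate and protein G-HRP, which ignores mouse and human IgM. The protein G plates need an F(ab')2 capture coat, since intact goat IgG would bind the detector. I will also isotype every hit.

Published support for this artifact is slight and antisera differ, so irrelevant mouse IgM and IgG go on as well. An IgM signal that needs the coat but no lysate would implicate our lot. With protein G, that control should be blank while a known IgG binder stays positive.

Subcloning places go first to lysate-dependent wells seen by both detectors, then to lysate-dependent IgGs that protein G missed. Each must bind purified IgM and stain IgM-positive but not IgM-negative cells. IgM secretors qualify only by binding directly coated antigen.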